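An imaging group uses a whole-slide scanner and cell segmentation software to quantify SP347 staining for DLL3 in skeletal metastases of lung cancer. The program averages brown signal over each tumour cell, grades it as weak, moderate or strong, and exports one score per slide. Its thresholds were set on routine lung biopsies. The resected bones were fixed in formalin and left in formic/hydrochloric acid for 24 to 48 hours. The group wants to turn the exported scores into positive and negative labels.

The brown signal in each cell arises from the antigen originally present and from whatever processing did to the tissue. Genuine DLL3 typically appears as cytoplasmic granules, sometimes with membrane staining. Prolonged formic/hydrochloric acid can weaken this signal, and it can also give negative cells stained membranes despite prior fixation.

We can therefore write measured signal as surviving true signal plus artefact. If the second term were zero, any staining would prove expression. Here it may not be, and averaging over the whole cell hides where the colour lies. Raising the threshold would sacrifice low expressers without reliably removing artefact. The procedure follows from this.

First, confirm each specimen's decalcifier and exposure time. Second, export cytoplasmic and membrane measurements separately and check the images by eye. Granular cytoplasmic staining supports a positive label, though its strength may be understated.

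Third, and most importantly, label membranous-only slides "indeterminate, possible decalcification artefact", whatever their score, and exclude them from the positive set. They cannot be labelled negative, because true signal may have been lost.

Fourth, resolve them using undecalcified or validated, gently decalcified tumour, ideally from the same lesion. Rescanning or restaining leaves the damage in place.

Fifth, run replicate negative, low-expressing and higher-expressing material through your actual acid exposures, beside matched material given only 24 hours in neutral buffered formalin. The negative material reveals added staining, which routine controls cannot do.

Sixth, have two readers check localisation and calculate H-scores as 1 × percent weak + 2 × percent moderate + 3 × percent strong cells, giving 0–300. Accept the process only if negatives stay negative, low expressers remain detectable, the pattern is preserved and shifts are comparable to replicate and reader variation.

The evidence covers one antibody and a few cell lines, so it supplies no tissue false-positive rate or correction factor to build into the software.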